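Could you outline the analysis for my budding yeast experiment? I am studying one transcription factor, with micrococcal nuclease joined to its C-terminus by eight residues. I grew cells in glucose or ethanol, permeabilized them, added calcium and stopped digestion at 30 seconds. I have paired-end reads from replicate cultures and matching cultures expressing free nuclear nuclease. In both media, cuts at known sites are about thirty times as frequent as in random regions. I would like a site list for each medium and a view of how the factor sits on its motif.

Keep your strain and analyze the libraries you have. An eight-residue linker can abolish cleavage, probably when the tagged terminus is held too far from DNA. That is why about 33 residues, including a 3×FLAG tag, is the safer default for untested proteins. Your strong enrichment at known sites shows that this nuclease reaches DNA in both media, so there is no reach problem to repair.

1. Map the reads and count fragment ends at each base, keeping replicates separate.
2. Multiply each library's counts by genome size divided by its number of mapped fragments.
3. Scale the free-nuclease libraries in the same way, and subtract the control grown in the matching medium. This matters because chromatin accessibility can change with the carbon source.
4. Call peaks with the same settings in both media, and retain those that agree between replicates. Your 30-second samples are the right ones for this. You do not need a longer digest, whose extra peaks at poor motifs would require independent validation.
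5. Search the peaks for the factor's motif. For orientation, keep matches with p < 0.001, since weaker matches can lack asymmetry.
6. Align those sites by motif strand, and average the corrected ends per base across 100 bp windows.
7. Confirm that the final tracks retain the enrichment at known sites, then compare the two flanks in each medium.

Cuts concentrated on one flank indicate oriented binding. Equal cutting leaves the question open, because a flexible tail or an intervening domain may let the nuclease reach both sides. If you see that and still need orientation, inspect the protein's domains and consider an N-terminal fusion. Your two site lists are usable with either outcome.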